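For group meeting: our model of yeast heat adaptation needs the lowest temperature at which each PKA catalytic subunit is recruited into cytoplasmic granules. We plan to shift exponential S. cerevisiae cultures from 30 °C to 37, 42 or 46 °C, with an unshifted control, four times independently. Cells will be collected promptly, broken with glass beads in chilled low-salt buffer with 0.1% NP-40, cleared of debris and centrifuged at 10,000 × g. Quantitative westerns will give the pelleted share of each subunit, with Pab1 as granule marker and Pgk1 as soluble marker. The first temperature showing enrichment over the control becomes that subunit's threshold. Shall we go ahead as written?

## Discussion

The model needs the temperature at which each subunit enters granules in living cells, whereas the blot reports what still sediments after lysis. Those agree only if the granules survive dilution, cold and detergent, and are large enough to pellet at 10,000 × g.

Some concerns seem minor. Prompt collection and chilling should limit active disassembly by chaperones. Pgk1 will reveal unbroken cells or trapped cytosol, and the unshifted culture accounts for constitutive pelleting. Four replicates should be adequate for a clear shift.

Survival in the lysate is harder to dismiss. Severe heat, such as 46 °C, produces stable assemblies that sediment well. Milder heat can produce small or dynamic bodies, including P-body-like foci, which may dissolve on dilution or remain in the supernatant. Tpk1, Tpk2 and Tpk3 need not behave alike, and Tpk2 has a glutamine-rich region that could favour a different kind of assembly. Even a surviving granule could shed a loosely bound kinase. So recovery is likely to be worst at the mild temperatures that decide the threshold.

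Would Pab1 warn me? It would show that Pab1 assemblies survive, but say nothing about retention of a kinase or about bodies lacking Pab1. A soluble subunit and soluble Pab1 at 37 °C, followed by both pelleting at 46 °C, would look entirely convincing even if the subunit had formed foci at 37 °C. Replication would simply reproduce that error.

I would not go ahead as written. I see a substantial risk of thresholds that are too high, or of missing recruitment altogether, although I cannot say confidently which subunit would be affected. I would define the thresholds by imaging endogenously tagged subunits, using a monomeric fluorescent protein and a granule marker, in live cells held at each temperature. The fractionation can then stay as a separate measure of when each subunit becomes stably sedimentable.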